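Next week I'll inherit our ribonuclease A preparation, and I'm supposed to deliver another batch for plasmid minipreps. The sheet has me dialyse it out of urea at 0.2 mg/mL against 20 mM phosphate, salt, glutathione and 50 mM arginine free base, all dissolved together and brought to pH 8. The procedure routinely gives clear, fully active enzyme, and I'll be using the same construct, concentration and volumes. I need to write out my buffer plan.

The free base will send this weak phosphate up to around pH 10, so I'll need some acid. Bringing the pH back down can cost arginine its protective effect when a protein relies on that alkalinity to avoid aggregating. But ours already refolds well in the adjusted buffer, at the very concentration I'll use, and that settles it.

I'll dissolve everything, adjust to pH 8 last as the sheet says, and dialyse the whole batch in the usual way.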